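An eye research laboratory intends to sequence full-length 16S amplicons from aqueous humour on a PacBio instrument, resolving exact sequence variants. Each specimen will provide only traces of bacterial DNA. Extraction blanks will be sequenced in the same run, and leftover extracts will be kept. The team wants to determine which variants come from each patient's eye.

**1. Does a variant's absence from every blank show that it came from the eye?**

No. Minor contaminants appear in some reactions and skip others, so many escape the blanks. This variation arises before or during amplicon PCR, a step this workflow also includes.

**2. What comparison works better?**

Run five PCRs from one blank extract. If they share a dominant contaminant, list each control's top five contaminants, and take the highest count among these within a specimen as C. Accept variants above C. Treat those from 0.2 × C to C as likely only when all blanks lack them. Exclude the remainder, which will include some real, scarce variants.

**3. Can this laboratory adopt the rule unchanged?**

It must check first, since 0.2 is workable for clustered MiSeq data but unestablished for exact variants. It should place the cutoff where sporadic variants proliferate in its own blanks, relative to their top contaminant, and test that on a dilute, staggered mock community. Wherever no reference contaminant exists, it should quantify load and, if that is low, keep only variants that recur in replicate PCRs and that controls cannot explain.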